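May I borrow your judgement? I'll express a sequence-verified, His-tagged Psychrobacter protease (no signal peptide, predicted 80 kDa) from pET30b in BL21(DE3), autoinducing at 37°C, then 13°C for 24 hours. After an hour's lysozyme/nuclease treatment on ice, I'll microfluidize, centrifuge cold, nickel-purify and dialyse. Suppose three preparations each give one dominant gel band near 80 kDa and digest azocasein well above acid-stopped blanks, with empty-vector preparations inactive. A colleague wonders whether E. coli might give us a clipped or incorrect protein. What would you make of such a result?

The sequence is verified, and there is no signal peptide for E. coli to misprocess. Could the protein be clipped, perhaps by itself? Substantial cleavage would give a smaller band or several fragments, whereas you would have one dominant, nickel-binding species of the predicted size three times over. A gel could miss the loss of a few terminal residues, but that wouldn't change which enzyme you are assaying. A host protease should also turn up in the empty-vector preparations, and those are inactive. I would conclude that you have made the intended Psychrobacter protease, essentially full length and active, and go on to characterize it.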